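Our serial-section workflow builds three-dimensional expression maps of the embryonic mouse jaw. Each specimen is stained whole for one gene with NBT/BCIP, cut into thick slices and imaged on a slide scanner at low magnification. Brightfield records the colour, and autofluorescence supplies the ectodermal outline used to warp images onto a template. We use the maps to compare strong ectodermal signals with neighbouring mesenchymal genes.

1. Look for breaks in the autofluorescent outline, because heavy stain can erase the ectoderm that guides warping.
2. Distrust overlap beside those breaks. Expect ectodermal signal to spread into mesenchyme, although intuition suggests an outward shift and a gap. This expectation comes from tomography, so check it against your unwarped slices.
3. Redo strong ectodermal probes with fluorescent tyramide, which preserves the outline and can lessen false overlap.
4. Decide which layer expresses a gene from original slices at high magnification, because warped images remain unreliable at that boundary with either label.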